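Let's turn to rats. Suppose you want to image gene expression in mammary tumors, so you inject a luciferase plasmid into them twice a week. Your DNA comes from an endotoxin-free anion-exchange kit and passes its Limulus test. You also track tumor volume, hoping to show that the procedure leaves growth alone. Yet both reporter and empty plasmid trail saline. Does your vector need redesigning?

Clean it again before you blame its CpGs. Bacterial immunostimulants can apparently accompany DNA through the column and escape that test. Mix in 0.03 volumes of buffer-equilibrated Triton X-114, give it fifteen minutes on ice and ten at 37°C, and spin at room temperature. Save the upper layer. Do that three times, then precipitate and wash the DNA.

You haven't altered the sequence, so any activity you lose points to contamination. This rests on limited mouse work, so check your rats' growth curves with saline and matched doses of original and extracted plasmid.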